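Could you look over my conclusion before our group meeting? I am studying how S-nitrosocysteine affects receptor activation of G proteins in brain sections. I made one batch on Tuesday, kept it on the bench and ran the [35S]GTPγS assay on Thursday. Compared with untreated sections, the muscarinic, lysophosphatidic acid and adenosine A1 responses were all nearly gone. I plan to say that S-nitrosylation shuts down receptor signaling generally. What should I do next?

You would be crediting S-nitrosylation with an effect from a solution that probably contained little donor by Thursday. Aged S-nitrosocysteine can suppress responses broadly, probably through unidentified decomposition products. Fresh donor is selective: expect a larger muscarinic response, a smaller lysophosphatidic acid response and little change at A1. Aging can therefore reverse your answer.

Repeat the assay with untreated, pH-matched vehicle, fresh donor and aged donor groups. Make the fresh donor immediately before use, check its concentration near 335 nm and apply 0.5–1 mM for an hour during GDP loading. Work in the dark with 1 mM EDTA and no dithiothreitol. Subtract each group's own basal binding, then divide by the untreated net response.

Next, check that 1 mM reduced glutathione during labeling reverses the fresh-donor effects. Compare fresh S-nitrosoglutathione with nitroprusside and 8-bromo-cGMP. Reversible changes unique to S-nitrosothiols support S-nitrosylation, though S-thiolation remains possible.

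Do not recycle Tuesday's batch as a negative control. Little is known about its inhibition, including how soon it develops or whether thiols reverse it.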